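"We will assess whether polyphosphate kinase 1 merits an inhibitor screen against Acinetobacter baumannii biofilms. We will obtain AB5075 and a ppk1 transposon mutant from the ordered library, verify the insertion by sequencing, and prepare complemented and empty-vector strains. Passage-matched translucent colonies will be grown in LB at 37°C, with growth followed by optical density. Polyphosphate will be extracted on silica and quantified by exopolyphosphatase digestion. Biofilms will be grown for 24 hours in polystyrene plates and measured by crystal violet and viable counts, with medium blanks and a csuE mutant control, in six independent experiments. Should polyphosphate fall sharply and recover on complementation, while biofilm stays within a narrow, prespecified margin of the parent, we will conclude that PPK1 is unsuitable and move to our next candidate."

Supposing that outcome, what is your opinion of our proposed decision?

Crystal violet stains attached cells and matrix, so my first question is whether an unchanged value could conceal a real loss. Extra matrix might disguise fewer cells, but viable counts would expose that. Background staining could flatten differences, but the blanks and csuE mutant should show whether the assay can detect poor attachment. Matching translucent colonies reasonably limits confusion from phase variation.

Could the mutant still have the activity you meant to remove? It could if the genome holds a second copy, and none of your controls would say so. Sequencing verifies one insertion, complementation shows that this gene supplies most of the polyphosphate, and the csuE mutant shows that the assay detects poor attachment. All would pass if another PPK1 made little polymer yet controlled biofilm.

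Reasoning only makes that a possibility. Limited experimental evidence indicates that A. baumannii has two PPK1s. Losing PPK1B lowers polyphosphate but can spare biofilm, whereas losing PPK1A can reduce biofilm with little change in polyphosphate. Your outcome would fit a PPK1B mutant, so you could discard a target whose inhibitors would work. Findings from other laboratories are mixed, so this needs checking in your strain.

I would not reject PPK1 yet. Search the AB5075 genome by protein similarity and identify which copy you disrupted. Then put a mutant of the other copy, with its complemented strain, through the same six experiments, measuring biofilm even if its polyphosphate is normal.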